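Cells given plenty of substrate can still lack what they need to process it. Lowering glucose to help a galactose tracer label fibroblast lipids reportedly weakens labelling, probably because the cells need glucose for energy and building materials.

Similarly, diluting the salts for the yeast *Pichia* shrinks its ammonium reserve, and secreted protein can abruptly disappear, possibly because starving cells release proteases. Each sensible subtraction has a second effect.

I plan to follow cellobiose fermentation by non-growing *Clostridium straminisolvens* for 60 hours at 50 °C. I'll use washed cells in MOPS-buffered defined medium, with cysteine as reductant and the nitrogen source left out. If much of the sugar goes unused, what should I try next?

I too am subtracting something that may support the process I measure, which would make capable cells look feeble. In the related *C. thermocellum*, nitrogen omission stalls fermentation after about a day, leaving half the cellobiose, possibly because glycolytic enzymes need ammonium. For my species, that is only a suspicion.

Simply restoring nitrogen would restore growth, so I'll pilot the *C. thermocellum* alternative beside nitrogen-free bottles: urea present, no sodium sulfate or other bulk sulfate, and cysteine cut tenfold to 0.01 g/L. I'll time from the growth plateau, provisionally expecting one doubling. If nitrogen omission is at fault, these bottles should keep fermenting longer. I'll count fermented cellobiose as moles consumed minus half the moles of glucose released, and compare rates interval by interval.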